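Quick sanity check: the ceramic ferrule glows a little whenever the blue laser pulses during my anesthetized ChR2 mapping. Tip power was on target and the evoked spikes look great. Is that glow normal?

Yes, a faint glow is normal. Zirconia ferrules are translucent, so the little light that escapes at the connection or travels in the cladding scatters through the ceramic. With tip power on target and good evoked spikes, I'd carry on.

It only needs attention in two situations:

1. If the glow suddenly brightens or the responses weaken, the coupling may have worsened. With the laser off, clean the fiber faces with isopropanol on a lint-free wipe, reseat them so they touch, and remeasure power. Replace the sleeve if it is loose or cracked.

2. If the light can reach the eyes, it can evoke visual responses even under anesthesia. These usually arrive after tens of milliseconds, whereas direct ChR2 spikes arrive within a few. A piece of black heat-shrink slipped over the connection blocks the glow, and is worth keeping for any awake experiments.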